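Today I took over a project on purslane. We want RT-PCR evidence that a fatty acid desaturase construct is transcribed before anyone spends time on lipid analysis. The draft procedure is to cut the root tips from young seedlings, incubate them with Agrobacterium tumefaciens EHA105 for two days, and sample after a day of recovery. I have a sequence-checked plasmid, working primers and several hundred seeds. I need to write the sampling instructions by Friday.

The usual approach is to sample beside the cut, but that assumes the wounded organ is the one that expresses. In young ice plant seedlings it is not. Root tip removal improves transformation by EHA105, yet GUS staining appears mainly in cotyledons and is undetectable in roots. Wound compounds might stimulate the bacteria while tissue susceptibility sets the location, though that is untested. The evidence is narrow, and purslane may differ, so I need my own map.

1. I will infect wounded seedlings at a few ages, starting around three days, because ice plant loses most of its responsiveness by a week. I will begin with bacteria induced in acidic AB-MES medium with 200 µM acetosyringone.
2. Most importantly, I will deliver intron-containing GUS with our strain and promoter, then stain the seedlings whole at the intended harvest time. The intron prevents bacteria from making the enzyme. I will score cotyledons, hypocotyls and roots separately and choose the best organ and age.
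3. For the desaturase run, I will keep a parallel staining batch. After recovery I will cut off only the chosen organ, blot it and freeze it immediately. Grinding whole seedlings would probably dilute the transcript with RNA from tissue that does not express it.
4. I will weigh spare organs and pool n = target mass / organ mass per seedling, staying below column capacity. The expected number of contributors is n × the fraction of seedlings that stain × the fraction of those that stain in my organ. That counts seedlings, and expressing cells may be far scarcer.
5. I will amplify a plant reference transcript and run no-RT and plasmid controls. If the cDNA gives only the reference, I will look at the stained batch before suspecting the desaturase construct.

An unstained root might still hold a trace of transcript, but I want this decision to rest on tissue where expression is visible.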